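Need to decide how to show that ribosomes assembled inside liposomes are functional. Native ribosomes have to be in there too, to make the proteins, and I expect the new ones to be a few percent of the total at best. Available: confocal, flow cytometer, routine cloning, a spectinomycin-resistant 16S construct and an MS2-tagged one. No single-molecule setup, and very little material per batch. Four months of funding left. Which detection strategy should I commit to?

I would commit to an orthogonal translation readout. Put an altered anti-Shine-Dalgarno sequence into your spectinomycin-resistant 16S construct, and pair it with a bright fluorescent reporter carrying the matching binding site. Native ribosomes then make the proteins while largely ignoring the reporter, and signal accumulates from the few new subunits. Start with a published pair, and note that this demonstrates new 30S function with native 50S.

Spend the first month on cloning and bulk reactions. First test the reporter with native ribosomes alone, alongside an ordinary reporter. Leak varies between labs and can reach about a tenth of normal expression, enough to swamp your signal. Then mix orthogonal subunits purified from cells, using your MS2 tag, into native ribosomes at 0, 1, 3 and 10%. This tells you whether a few percent is detectable above native leak, which is your main risk.

If leak is high, one option is to replace both the standard strong Shine-Dalgarno sequence and the anti-Shine-Dalgarno with their complements, keeping the spacing and supplying bS1, which this pair needs. Native 16S should then pair poorly with the reporter, and it doesn't matter that the new subunits also read other messages. This may not work in every system, so repeat the leak test. You can also try two or three other reporter leaders, then add spectinomycin after assembly to suppress native translation. Start around 100 µM and titrate. Don't add it at the outset, since you need native ribosomes first, and check that it enters your liposomes using an ordinary reporter.

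In months two and three, move into liposomes with a membrane dye and an encapsulated volume marker. Use flow cytometry for the main measurement, since it needs little material and can reveal a small bright population among tens of thousands of vesicles. Use confocal to confirm that the signal is inside intact liposomes, and add RNase outside to suppress external expression. The essential controls are no 16S template and a catalytically dead or decoding-defective orthogonal 16S, which imposes the same expression burden. Set gates on those and aim for three independent batches, leaving month four for repeats.

If the orthogonal pair hasn't worked in bulk by week six, fall back on resistance alone, adding spectinomycin after assembly and measuring the subsequent rise in fluorescence against a sensitive 16S control. I would keep MS2 pulldown for supporting evidence from bulk reactions, because recovery from liposomes will be tiny and native contamination could account for any activity.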